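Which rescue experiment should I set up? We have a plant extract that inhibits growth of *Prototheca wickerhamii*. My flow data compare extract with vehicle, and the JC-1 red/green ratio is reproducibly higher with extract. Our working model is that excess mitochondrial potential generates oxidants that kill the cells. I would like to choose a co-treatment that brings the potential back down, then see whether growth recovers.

Hold off on the rescue, because you have not yet shown that the potential went up. In this organism even CCCP, a depolarizing uncoupler, can increase the JC-1 ratio. Your co-treatment could be lowering a potential that has already collapsed.

That behavior is thinly documented, so check your own strain. Repeat the staining with vehicle, extract and a CCCP titration side by side, plus dye-free samples for background. Divide each corrected red/green ratio by the vehicle ratio, and look at CCCP first.

If CCCP comes out well under 1, verify the extract's effect with a different potential probe that also responds properly to uncoupler. Agreement would justify your rescue design. If CCCP comes out around 1 or higher, your result remains a possible mitochondrial disturbance with no assignable direction. Resembling CCCP would not prove depolarization either.

Meanwhile, run DCFH-DA and propidium iodide in separate aliquots at the same dose and time. Oxidation would make mitochondrial involvement more plausible, while permeabilization could itself alter staining. Neither tells you which way to push the potential.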